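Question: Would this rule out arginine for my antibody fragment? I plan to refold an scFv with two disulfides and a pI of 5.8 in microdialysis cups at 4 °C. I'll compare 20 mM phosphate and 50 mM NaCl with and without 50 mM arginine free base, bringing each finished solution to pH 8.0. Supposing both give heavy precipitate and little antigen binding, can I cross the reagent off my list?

Best answer: Your design equalises a property that the test substance would otherwise change. That makes a tidy comparison, but it narrows the question. Whatever benefit comes through the equalised property disappears from the experiment, so a negative result says nothing about it.

In your cups, that property is pH. The free base would raise this buffer to around 10–10.5, and you'll be adding acid until the rise is gone. There is a chitinase that refolds in the alkaline mixture but aggregates when it is titrated back, plausibly because high pH increases repulsion between chains and speeds disulfide exchange. That is thin evidence, and plenty of proteins refold with arginine near pH 8. Still, you could conclude only that 50 mM arginine fails at pH 8. Crossing it off might discard a working recipe.

Before deciding, make the phosphate and salt at pH 8.0, add 8.71 g/L free base, and leave the pH where it lands, recording it at 4 °C. Compare this with portions titrated to 9 and 8, each in its own bath. If you can spare the protein, include arginine-free carbonate at the untitrated pH, which should indicate whether alkalinity alone is enough. Keep the exposure cold and brief, and any urea fresh. Then measure total binding activity at one common pH, and scale up the condition that recovers most.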